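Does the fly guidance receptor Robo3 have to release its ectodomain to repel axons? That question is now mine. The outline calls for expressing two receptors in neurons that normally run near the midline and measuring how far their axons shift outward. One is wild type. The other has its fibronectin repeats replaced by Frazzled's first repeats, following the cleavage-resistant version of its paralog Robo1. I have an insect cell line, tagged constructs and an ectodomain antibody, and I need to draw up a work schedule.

The outlined construct can't answer this. In cultured cells it produces Robo3's ordinary cleavage pattern, and it no longer detectably binds the phosphatase RPTP69d. If its axons shifted less, I could easily blame shedding by mistake.

RPTP69d also raises wild type's surface fraction without raising the chimera's. The foreign repeats might upset trafficking independently, but loss of binding is the stronger explanation. For the unchanged fragments I have three candidates and no favorite: a cut outside the replaced stretch, a protease that copes with the new repeats, or breakdown inside cells or extracts that obscures a change in real shedding.

Here is my schedule.

1. I'll locate the cut in native Robo3 by comparing its fragments with a ladder of truncated receptors, turning to mass spectrometry for the new terminus if sizing is too coarse.

2. I'll try several short deletions and substitutions around that position, leaving the native repeats intact where I can.

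3. I'll express each beside wild type, with and without RPTP69d. The Frazzled chimera will be my negative control for binding.

4. I'll blot both lysates and conditioned medium, looking for less released ectodomain at comparable receptor expression.

5. I'll immunoprecipitate each receptor and confirm that RPTP69d still comes with it.

6. I'll biotinylate intact cells, pull down the labeled proteins and divide recovered Robo3 by input Robo3. Adding RPTP69d must still increase this value.

7. If nothing satisfies steps 4 to 6 together, I'll try a swap with other boundaries and test it the same way.

Only a construct that satisfies all three goes into flies, where I'll examine its cleavage again in neural tissue before measuring axon positions. If none qualifies, I won't claim that any repulsion defect reflects shedding alone. I'll start with the mapping and postpone the transgenics.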